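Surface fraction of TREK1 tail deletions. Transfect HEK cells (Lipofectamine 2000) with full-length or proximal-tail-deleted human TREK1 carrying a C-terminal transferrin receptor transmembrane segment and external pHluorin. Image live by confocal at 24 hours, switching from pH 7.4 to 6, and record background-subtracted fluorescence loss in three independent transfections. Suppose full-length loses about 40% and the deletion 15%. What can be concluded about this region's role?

The acid step should rapidly quench externally exposed pHluorin while largely sparing protein in the near-neutral endoplasmic reticulum, so the fractional loss estimates the surface share of visible channel. Because each cell is its own reference, differences in brightness largely cancel.

One concern is whether the deletion changes the reporter's orientation. TREK1's tail is cytoplasmic, and the transferrin receptor segment naturally runs from cytoplasm to exterior, so the design is appropriate. To explain your result, insertion would have to fail in about 60% of the mutant's surface reporters. That seems unlikely with the same membrane segment and the distal tail still present as a spacer.

The other is that the signal is an imperfect census. Channels in acidic compartments are already dim, and prolonged acid exposure can quench some internal protein. However, hiding mutant channels in endosomes would raise their apparent surface fraction, while internal quenching during a brief switch should be modest and similar for both constructs. Neither plausibly creates a drop from 40% to 15%.

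You can therefore conclude that the proximal tail promotes surface localisation of this TREK1 construct in HEK cells. Deleting it lowers the apparent surface fraction to a little over a third of the full-length value, although some channel still reaches the membrane. The measurement does not distinguish impaired folding or export from faster removal, or establish a specific trafficking motif. Colocalisation with an endoplasmic reticulum marker and an internalisation assay would be the natural next steps.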